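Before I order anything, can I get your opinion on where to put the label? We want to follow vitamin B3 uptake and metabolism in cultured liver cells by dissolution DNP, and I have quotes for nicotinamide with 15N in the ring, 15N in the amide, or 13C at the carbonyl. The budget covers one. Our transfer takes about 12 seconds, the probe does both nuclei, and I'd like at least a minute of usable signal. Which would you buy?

I'd buy the carbonyl 13C. It's the likeliest to survive your transfer in a neutral, cell-friendly solution, and at equal polarization it gives several times more signal than 15N. Expect a T1 of a few tens of seconds at best, depending on field, so a minute is plausible for the parent but marginal for weak products. Use a magnetic carrier all the way, because the neighbouring amide 14N can relax that carbon quickly at very low field.

Ring 15N is tempting because it moves by many tens of ppm on forming NMN, NAD or methylnicotinamide, whereas the carbonyl moves only a few. However, it can lose nearly all its polarization at low field in neutral water, even with D2O or a carrier. I'd choose it only if you need that separation and can transfer in ordinary water at pH 12 to 13, with neutralization in the magnet before it reaches the cells. That rescue varies between labs, so check it on your setup, and the shorter T1 once neutral still makes a minute marginal. Skip the amide 15N, since it needs D2O to survive transfer, and in cell medium its attached protons relax it far too quickly.

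Before ordering, try unlabelled nicotinamide, as natural-abundance 13C is visible after DNP. Start at about 1.5 to 2 M in water and glycerol with 15 mM trityl, dissolve in buffer with EDTA, and acquire with 5 to 10 degree pulses every two or three seconds. That gives you the real lifetime after your own transfer. Ordinary spectra of the expected metabolites will show whether you can resolve them, although NMN and NAD may well overlap.

The bigger risk is the biology. Nicotinamide is usually converted over minutes to hours, so you could see a lovely parent peak and nothing else, and uptake alone will barely shift it. Incubate your planned cell number with unlabelled compound for one minute and measure the products by LC-MS. If they fall far short of tens of micromolar in your NMR sample volume, use the 13C compound for a conventional time course on extracts instead, which would still answer your question.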